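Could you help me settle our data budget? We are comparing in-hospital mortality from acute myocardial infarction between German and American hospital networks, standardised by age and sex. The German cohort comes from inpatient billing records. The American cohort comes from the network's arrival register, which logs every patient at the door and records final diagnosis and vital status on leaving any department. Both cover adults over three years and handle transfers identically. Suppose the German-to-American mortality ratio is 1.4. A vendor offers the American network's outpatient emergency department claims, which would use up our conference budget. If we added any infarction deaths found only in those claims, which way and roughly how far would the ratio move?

I need to know how many deaths could sit in those claims without already being in the American cohort. Patients who die of infarction in the emergency department before admission are often billed as outpatients, and they could be a sizeable share of hospital deaths. If the American data were inpatient bills, that would matter a great deal. But this register starts at the door and records vital status on leaving any department, so those patients are already counted, however they were billed.

What could be left? I can imagine a patient who dies during resuscitation and is registered as a cardiac arrest but billed as an infarction, or an occasional clerical error. The register uses final diagnoses, which should keep such disagreements limited. Deaths after going home fall outside the outcome, and transfers are handled identically, so neither gives me another large pool.

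To size this, I'll take an illustrative 10,000 American patients with 500 deaths, against German mortality of 7%. Finding ten more deaths, and adding those patients to the denominator, raises American mortality from 5.0% to about 5.1% and lowers the ratio to 1.37. Even 25 more only bring it to 1.34. Erasing the gap would take over 200, meaning that a register designed to record every outcome had missed about three deaths in ten. I see no reason to expect that, and age and sex weighting would hardly magnify a handful of cases so much.

I also wonder about the German side, where inpatient bills might omit some deaths before admission. That would mean the ratio understates the gap, but American claims cannot recover German deaths, so it adds nothing to the case for buying them.

Keep the conference budget and skip the claims. Any added deaths would move the ratio down, but probably by only a few hundredths at most, leaving it at about 1.4. I am quite confident of this, because the arrival register already captures emergency department deaths.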